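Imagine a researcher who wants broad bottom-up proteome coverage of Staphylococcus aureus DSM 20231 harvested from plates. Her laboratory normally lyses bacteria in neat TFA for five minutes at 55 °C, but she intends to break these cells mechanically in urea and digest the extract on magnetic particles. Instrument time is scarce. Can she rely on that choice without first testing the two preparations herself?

Yes. For this strain grown this way, bead-beating gives about three times as many peptide identifications as TFA.

To see why that number decides the matter, follow how the data arise. A protein must be extracted and digested, and its peptides must be recovered, ionised and matched to spectra. A colony count reports only whether cells can still grow. A protein assay reports a bulk signal before digestion. Only the identification count reflects the entire chain, so TFA can look satisfactory on the first two measures while failing on the third.

Which link accounts for the shortfall is unknown. It follows that she should adopt the whole working procedure, since altering one link, such as adding beads to the acid, might miss it.

1. Collect cells corresponding to 2 mL at OD600 = 1, wash with PBS and take up in 500 µL of buffered 8 M urea. Do not heat.
2. Add 0.1 mm silica beads and run three 45-second rounds at 6.5 m/s, with 90-second breaks.
3. Centrifuge at 10,000 × g for 5 minutes, retain the supernatant and establish inactivation by plating.
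4. Combine 20 µg of protein with 150 µg of magnetic SP3 beads in 70% ethanol. Give them three 80% ethanol washes and one acetonitrile wash.
5. Reduce and alkylate for one hour at 37 °C in 100 µL of 100 mM HEPES (pH 8.5) containing 10 mM TCEP and 50 mM chloroacetamide.
6. Add trypsin at 1:50, leave overnight at 37 °C, then acidify and clean up on C18.

A side-by-side count of peptides would be called for if she wanted TFA for another S. aureus strain or for broth cultures. For her present material the choice is settled, and she should spend her instrument time on the bead-beaten samples.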